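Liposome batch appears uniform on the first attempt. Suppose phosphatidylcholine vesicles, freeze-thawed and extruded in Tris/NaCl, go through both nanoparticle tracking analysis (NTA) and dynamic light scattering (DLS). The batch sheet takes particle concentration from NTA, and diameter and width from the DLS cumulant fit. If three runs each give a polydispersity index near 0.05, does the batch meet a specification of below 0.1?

Yes, and there is no fault to correct. Extruded phosphatidylcholine vesicles look more uniform than DLS indicates when their NTA distribution is converted to intensity weighting and its relative variance is read as a polydispersity index. On this sheet, the width comes straight from the DLS cumulant fit, and NTA supplies only the concentration. No converted distribution enters the decision, so the conventional cutoff applies as usual. Enter 0.05 and pass the batch on its width specification.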